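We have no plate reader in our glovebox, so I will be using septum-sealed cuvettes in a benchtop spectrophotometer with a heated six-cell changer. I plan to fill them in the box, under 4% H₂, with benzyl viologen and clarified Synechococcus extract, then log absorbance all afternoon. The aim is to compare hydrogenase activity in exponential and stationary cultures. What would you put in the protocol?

Your most useful work comes before sealing. Even a leakproof cuvette can give a weak, short-lived trace from extract that has merely been clarified. Desalting followed by a thiol can improve the peak about twofold and keep the reaction going.

In the box, put 0.5 mL of extract over a 5 mL desalting column prewashed with 25 mL of anoxic 50 mM phosphate (pH 6.8, 10% glycerol). Collect roughly 2.5 mL and assay its protein. Make it up to 0.5 mg/mL protein and 2.5 mM reduced glutathione, prepared that day.

Combine 0.1 mL with 1 mL of H₂-equilibrated mix for 1 mM viologen, seal, and follow 545 nm at 30°C for 200 minutes. Use less protein if absorbance leaves the linear range. Check the septa carefully, as seconds of air can eliminate most activity.

Your strain and vessel need their own validation. Fill the changer first with untreated extract, desalted extract, the complete preparation, a glutathione blank, and a hydrogenase-free control. Use the sixth position to test whether also putting 2.5 mM glutathione in the mix improves stability.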